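An assay that needs two things to happen cannot report the first alone. Mouse tumor cells can admit a therapeutic adenovirus without glowing from its reporter, because infection stalls early. Judged by fluorescence, they seem never to have taken it up.

In BioID, an enzyme attached to one protein marks its neighbors with biotin. Some true neighbors stay faint, possibly for lack of exposed attachment sites. The mechanisms differ, but each signal carries a second condition.

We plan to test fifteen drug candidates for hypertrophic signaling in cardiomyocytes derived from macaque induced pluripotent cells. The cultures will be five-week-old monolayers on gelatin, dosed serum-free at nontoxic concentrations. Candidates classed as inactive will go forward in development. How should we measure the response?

Since negatives decide what advances, any second condition in the readout could let active candidates through. Enlargement, like the viral reporter, requires later steps, while proBNP staining, like biotin marking, requires enough material to label.

In the corresponding human cells, staining and 10x morphology can both miss two- to fivefold increases in NPPA or NPPB mRNA. That is only a suspicion for macaque cells, so measure both transcripts by qPCR at 24 hours for every candidate, and image sister wells. Use four or five differentiations, with vehicle, 100 nM endothelin-1 and a moderate control. Try 10 nM bryostatin-1, confirming that it induces the genes in this species. Let images exclude candidates only if they reliably detect that moderate response.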